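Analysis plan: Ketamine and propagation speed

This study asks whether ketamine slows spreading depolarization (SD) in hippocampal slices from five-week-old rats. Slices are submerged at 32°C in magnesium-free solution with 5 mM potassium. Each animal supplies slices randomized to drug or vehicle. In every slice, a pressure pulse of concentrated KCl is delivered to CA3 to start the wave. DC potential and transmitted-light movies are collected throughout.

SD speed will be the primary outcome. Submerged rat slices would be a poor choice if the study depended on SD arising spontaneously, since in this medium they mostly generate seizure-like events. Here each wave is started by focal potassium, so spontaneous incidence has no bearing on yield. The study will proceed with the planned species and chamber.

An analyst blinded to treatment will confirm SD from a negative DC shift accompanied by a travelling optical front. For the first evoked wave in each slice, the analyst will plot distance travelled against time, outside the application site, and take the slope as speed in mm/min.

Speeds will be compared using a linear mixed model, with treatment as a fixed effect and rat as a random intercept. We will report the mean difference and its 95% confidence interval. Slices in which the pulse evokes no propagating wave will be counted separately by group, because the drug may block initiation. Animal numbers will follow from the variability of pilot speeds and the smallest slowing of interest.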